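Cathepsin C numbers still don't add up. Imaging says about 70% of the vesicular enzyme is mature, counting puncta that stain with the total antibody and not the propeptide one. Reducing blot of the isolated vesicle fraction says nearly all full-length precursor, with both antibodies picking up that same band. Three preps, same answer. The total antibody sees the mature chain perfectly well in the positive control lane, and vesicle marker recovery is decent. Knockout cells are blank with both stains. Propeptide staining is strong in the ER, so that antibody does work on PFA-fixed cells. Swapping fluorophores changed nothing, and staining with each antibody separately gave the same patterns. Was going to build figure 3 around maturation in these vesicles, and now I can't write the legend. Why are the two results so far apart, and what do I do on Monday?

Most likely the propeptide epitope is masked in the vesicles, by packing, conformation or a binding partner, so precursor scores as mature. The blot denatures it, while ER staining only proves accessibility in the ER.

On Monday, treat fixed cells with 1% SDS for five minutes, wash well and stain, alongside untreated and knockout cells. Try citrate heat retrieval in parallel. If the total-only puncta gain propeptide signal, you have your answer. If available, also stain precursor-only cells as usual (verify by reducing blot, even if inhibitor-treated). Total-only puncta there mean your count can't identify mature enzyme.

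If retrieval changes nothing, check whether ER precursor dominates your fraction by blotting for calnexin and testing Endo H sensitivity. Resistance indicates Golgi passage, though sensitivity is ambiguous for lysosomal enzymes. Check a soluble luminal marker too, since leaky vesicles could lose mature enzyme. Either problem calls for gentle immunoisolation.

Hold off on "70% mature" and write "cathepsin C lacking an accessible propeptide epitope" for now. Figure 3 may turn out to show vesicles carrying precursor.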